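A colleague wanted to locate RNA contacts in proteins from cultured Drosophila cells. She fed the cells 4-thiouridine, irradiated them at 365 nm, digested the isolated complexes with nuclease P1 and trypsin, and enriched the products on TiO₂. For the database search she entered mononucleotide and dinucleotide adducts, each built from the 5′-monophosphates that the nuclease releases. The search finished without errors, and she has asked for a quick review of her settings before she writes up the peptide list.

Every adduct on her list has exactly one phosphate per nucleotide. That follows from P1's specificity, yet the commonest adduct in this preparation can be one nucleotide with two phosphates. It may be a breakdown product of dinucleotides, but her dinucleotide entries have different masses and cannot match it. She could be missing her largest group of peptides without any warning.

She should search again with both C9H12N2O11P2 (+385.9916 Da) and C9H11N2O8P (+306.0253 Da), the diphosphate and monophosphate after H₂S loss. A pilot should also try the monophosphate extended by C, U, A or G (+611.0666, +612.0506, +635.0778 and +651.0727 Da), plus forms with added HPO₃ (+79.9663 Da) or retained H₂S (+33.9877 Da). Only the extras that match convincingly should stay, because idle options invite false hits.

The adducts should be defined as cleavable. Fragments may keep the entire adduct, a phosphate-loss product, the base alone (+94.0167 Da) or nothing, and she should adopt whichever combination matches the most spectra at 1% false discovery rate. She should permit attachment at every residue and at least two missed cleavages, as most crosslinked peptides are incompletely cut.

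Protein phosphorylation should stay out of this search. However, a phosphopeptide with the monophosphate weighs exactly as much as the plain peptide with the diphosphate, so each reported site needs several fragments showing that any serine, threonine or tyrosine is unphosphorylated.

I would also ask for a parallel sample treated with lambda phosphatase, which strips proteins but works poorly on nucleotides. A separate search should show ordinary phosphopeptides dropping sharply. If the diphosphate matches persist, that supports a nucleotide phosphate for the class, and if they vanish, she should suspect phosphopeptides.

The evidence for this adduct's dominance is limited to yeast in one laboratory, so she should tally the adducts in her fly data herself.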